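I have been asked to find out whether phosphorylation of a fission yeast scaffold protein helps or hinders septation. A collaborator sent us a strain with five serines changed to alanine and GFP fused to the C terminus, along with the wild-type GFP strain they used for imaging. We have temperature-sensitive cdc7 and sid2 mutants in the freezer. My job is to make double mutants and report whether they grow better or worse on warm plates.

The usual route is to cross both GFP strains and compare them, but that cannot isolate the alanines. GFP might be harmless on the normal scaffold yet alter the mutant one, even turning suppression into enhancement. The wild-type fusion would look fine throughout.

So I need an untagged allele before I cross anything. I will amplify the mutated region without GFP, insert ura4 at the native locus in our background, and replace it with the fragment by counterselection, using a diploid if disruption impairs growth. Recombination may bring only some sites, so I will sequence the whole gene through its native stop codon.

Then I will cross, germinate at permissive temperature, and genotype by PCR. Several independent doubles will go beside single-mutant siblings in tenfold dilutions, below and above each conditional mutant's limit, so either direction can show.

The precedent for reversal is thin: one budding yeast allele, partly unpublished. To learn whether GFP matters here, I can test normal and mutant scaffolds, each with and without it.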